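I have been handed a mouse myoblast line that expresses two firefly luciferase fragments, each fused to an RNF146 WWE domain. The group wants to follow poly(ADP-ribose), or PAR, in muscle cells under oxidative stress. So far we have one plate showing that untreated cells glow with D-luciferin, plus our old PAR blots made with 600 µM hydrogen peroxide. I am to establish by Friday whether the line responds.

Dose is the decision that matters, and I can't borrow it from the blots. With this kind of reporter, light climbs from roughly 12.5 to 50 µM peroxide and is suppressed beyond that. At 600 µM I could condemn a perfectly good line. That window rests on one human cell line, so I must locate it afresh in myoblasts.

I'll seed 10,000 cells per well in 96-well plates a day ahead, with eight wells per condition. They get vehicle or twofold peroxide steps from about 3 to 200 µM for 30 minutes. Then I'll switch to medium with 150 µg/mL D-luciferin and read four minutes later.

I also want matched cells with the nonbinding R163A WWE mutation on the N-terminal fragment, to expose effects on luciferase itself. For each line, I'll divide mean treated light by mean vehicle light. A sensor rise over a flat mutant means PAR, whereas a shared fall means interference.

My working dose will come from the ascending side. There, a PARP inhibitor should cut the signal, and blocking the PAR-degrading enzyme PARG should boost it.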